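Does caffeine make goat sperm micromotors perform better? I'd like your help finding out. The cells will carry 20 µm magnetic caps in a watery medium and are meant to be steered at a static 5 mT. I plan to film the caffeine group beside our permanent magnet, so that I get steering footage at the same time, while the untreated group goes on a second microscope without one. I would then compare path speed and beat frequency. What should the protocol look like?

Film both groups in the same 5 mT field. As planned, caffeine and the magnet always go together, so you could credit the drug with the magnet's effect. Capped bull sperm swim about 1.6 times as fast along their paths in such a field with no drug at all. Whether your goat cells share that response is something to settle at the start.

1. Split each capped sample into caffeine and vehicle portions. Match the medium, temperature, chamber depth and incubation time.
2. Use one microscope, and mark the magnet position that gives 5 mT at the sample.
3. In each portion, follow about ten swimmers with the magnet removed, in place, and removed again. Compare path speed and straight-line progress. A rise that reverses on removal points to the field, whereas a steady drift suggests that the sample is changing with time.
4. For the main comparison, keep the magnet in place and alternate treated and control samples. Repeat with independent ejaculates.
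5. Record three seconds per cell at 500 frames per second. Smooth positions over about 0.1 seconds, then divide path length by duration.
6. Count the cap's side-to-side cycles to get beat frequency, and divide speed by frequency to get distance per beat. Analyze these separately. In bull sperm, the field lengthens the distance per beat with no apparent effect on frequency, so matching frequencies would not rule out a magnet effect.
7. Calculate progress toward the target as well, since a quicker cell may still wander.

Don't try to rescue the original design by multiplying the controls by 1.6. That figure may not suit goats, and if the field acts by restraining the head and changing the beat's shape, a drug that affects the beat could alter the size of the gain.

Adopt caffeine only if treated cells make better progress than their matched controls with both at 5 mT.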